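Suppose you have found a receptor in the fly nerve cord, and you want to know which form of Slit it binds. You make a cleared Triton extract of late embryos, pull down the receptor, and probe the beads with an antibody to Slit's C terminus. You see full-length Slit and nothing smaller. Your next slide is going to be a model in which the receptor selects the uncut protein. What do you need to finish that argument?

You need the input lane, because a receptor cannot pull down a fragment that never entered the extract. Look near both 80 and 40 kDa. Some labs see the first without collagenase, and others see the second reliably only after digestion. We don't know why, so find out what happens in your hands.

If both are missing, you still haven't measured cleavage. Probe for the N-terminal fragment, around 150 kDa. If it's there, Slit was cut, and you have a partner to find.

Extract the insoluble pellet in hot SDS. Gently dissociate about 75 fresh embryos and save the medium for blotting. Resuspend the washed cells in 20 µL of PBS, add 2 µL of 10 mg/mL type VII collagenase, and leave them for 20 minutes at room temperature beside an untreated sample. Spin, then blot supernatants and pellets. A band that requires digestion suggests matrix retention, provided the enzyme doesn't make it from soluble Slit.

Repeat the pull-down once the input contains the fragment, remembering that digestion might alter binding. Until then, your receptor's preference is untested.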